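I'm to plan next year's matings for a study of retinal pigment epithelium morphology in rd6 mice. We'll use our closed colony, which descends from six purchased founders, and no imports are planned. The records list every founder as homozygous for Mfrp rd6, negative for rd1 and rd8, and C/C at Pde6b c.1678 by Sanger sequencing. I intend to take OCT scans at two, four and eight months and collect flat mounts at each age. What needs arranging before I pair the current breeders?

The thing that could spoil an age series like this is a second degeneration allele. Commercially sourced rd6 stock can carry Pde6b rd10, which lies in exon 13 and escapes the rd1 assay in exon 7. Two carriers give about one-quarter homozygous pups, and those have no outer nuclear layer on OCT by six weeks. That would be well before my first collection, and it would make MFRP loss look far worse than it is.

So the question is whether our mice have any route to inheriting it. The rd10 change is c.1678C>T, and all six founders read C/C at exactly that position. Every mouse we have descends from those six, with nothing bred in since. There was no rd10 to hand down, and the same records settle rd1, rd8 and rd6 homozygosity.

That leaves no reason to resequence the breeders or add early scans. I'll set up the usual pairs, allow enough litters for three collection ages, and book the imaging for two, four and eight months.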